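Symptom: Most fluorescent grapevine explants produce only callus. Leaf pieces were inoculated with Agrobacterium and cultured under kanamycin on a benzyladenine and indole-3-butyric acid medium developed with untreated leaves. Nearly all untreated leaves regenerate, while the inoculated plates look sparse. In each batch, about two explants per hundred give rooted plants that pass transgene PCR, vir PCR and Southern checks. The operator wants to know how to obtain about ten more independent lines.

Diagnosis: This is normal recovery. The medium becomes suspect when transformed callus persists but yields no transgenic shoots. In that case, different auxins should be compared at finely spaced doses on inoculated explants under selection. Here, every batch gives confirmed plants, so the hormones already support regeneration of transformed cells. Sparse plates are expected, because selection suppresses untransformed tissue and few fluorescent patches become shoots.

Action: Retain the medium and infection conditions. Divide the number of lines wanted by the confirmed recovery rate. Ten lines at 2% require 500 explants on average, and about 800 provide a comfortable margin. Spread these over several inoculation days and many plates.

Move explants to fresh selective medium every two weeks, and verify that kanamycin still suppresses uninoculated controls. Label shoots by their source explant, then elongate and root them as before. Accept plants that are positive for the transgene, negative for vir and confirmed by Southern blotting. Base future batch sizes on these plants, since counts of fluorescent buds overstate the final yield.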